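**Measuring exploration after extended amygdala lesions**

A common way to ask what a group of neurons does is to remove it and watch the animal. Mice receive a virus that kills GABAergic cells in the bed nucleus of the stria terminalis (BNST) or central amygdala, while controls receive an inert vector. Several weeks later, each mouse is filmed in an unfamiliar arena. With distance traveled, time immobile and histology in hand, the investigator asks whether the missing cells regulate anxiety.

Record EEG with synchronized video during the behavioral test itself. These cells inhibit excitatory neurons in the posterior basolateral amygdala, and their loss can make mice epileptic within one to two months, probably through disinhibition. New surroundings appear to provoke attacks. Because a seizure can resemble freezing and is followed by reduced movement, tracking software may count both as anxiety. Accurate lesions and normal weight or home-cage activity do not exclude this.

Implant lesioned and control mice with frontal and parietal skull screws and a cerebellar reference, and sample at 1 kHz. Record for several days in the home cage, then through the transfer and the test.

Meanwhile, check for unexplained deaths and score existing footage, including transfers, blind to group. The modified Racine stages are facial movements (1), head nodding (2), unilateral forelimb clonus (3), bilateral clonus with rearing (4), falling (5) and death (6). Footage alone will miss subtle events.

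Set detection thresholds from baseline and control EEG, then inspect every immobile bout for spikes and for the high-amplitude discharges followed by flattening that mark generalized seizures. Report seizure incidence, and analyze behavior with and without ictal and postictal periods, letting EEG recovery define the exclusions. A surviving difference may still reflect chronic epilepsy, and a short clean recording can miss sporadic or deep seizures.

To study normal function, prefer acute reversible inhibition or earlier testing, keeping the EEG because neither is known to be seizure-free. Until seizures are assessed, report an effect of ablation and name them as a possible cause.

The evidence is limited to one ablation method in male mice. Neither provocation by novelty nor the effect on anxiety scores has been quantified, so use your own recordings to judge the risk, especially for females, partial lesions or small cell subtypes.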